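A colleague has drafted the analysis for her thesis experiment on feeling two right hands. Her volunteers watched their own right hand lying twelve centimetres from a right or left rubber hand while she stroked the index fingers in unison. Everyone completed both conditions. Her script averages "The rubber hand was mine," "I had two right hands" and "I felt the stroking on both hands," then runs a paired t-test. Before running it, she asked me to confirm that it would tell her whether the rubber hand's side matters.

The paired test is appropriate, but the score going into it needs changing. Her average treats all three experiences as though they fade together. When the real hand is visible, a left rubber hand can evoke about as much double touch as a right one despite being owned less. The stroking item may therefore contribute noise with hardly any difference, turning a detectable loss of ownership into a nonsignificant result.

I recommended running the primary test on "The rubber hand was mine." She should take right minus left for each volunteer, test those differences against zero, and report the effect size as dz = t/√n, where n is the number of volunteers. "I had two right hands" belongs in a separate supporting analysis, because its wording alone invites disagreement when a left hand is on the table.

The stroking item should also stand alone, with a confidence interval for its difference. Its apparent indifference to side rests on limited evidence, and she would need an equivalence test to call it unchanged. Strong agreement with it in both conditions would be entirely compatible with reduced ownership.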